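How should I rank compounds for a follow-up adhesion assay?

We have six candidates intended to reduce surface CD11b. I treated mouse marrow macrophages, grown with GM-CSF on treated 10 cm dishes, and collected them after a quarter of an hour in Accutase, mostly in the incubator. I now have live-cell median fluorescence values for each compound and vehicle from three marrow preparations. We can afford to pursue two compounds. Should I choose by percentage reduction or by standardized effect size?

Use percentage reduction with its uncertainty, but confirm the measurements with a different harvest before choosing. Warm Accutase digestion of that length can itself reduce CD11b staining, most likely through proteolysis. Dividing by vehicle only cancels this if every group loses the same fraction. Compounds that change attachment or spreading might change that fraction and reorder your list.

Repeat the treatments on the same type of plastic, since untreated dishes alter the cells' biology, and proceed as follows.

1. Wash each dish with calcium- and magnesium-free PBS.
2. Apply 4 mL of room-temperature Accutase for ten minutes on the bench. This is the step that matters most. Many cells will still be attached, and you should give them neither heat nor extra time.
3. Pipette the released cells into cold medium containing 10% serum.
4. Scrape the others gently into cold PBS, rinse the dish, and pool all fractions.
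5. Pellet at 300 × g for ten minutes, wash, and stain with your antibodies and a viability dye.
6. Alongside these, harvest replicate vehicle and compound dishes using 15 minutes of EDTA on ice followed by scraping.
7. In matched live-cell gates, calculate R = Accutase intensity / EDTA intensity for each marker and condition. If R falls short of one by more than replicate variation, shorten the digestion or use EDTA throughout.
8. Compare viability and subset frequencies. Expect roughly a third of the EDTA cells to die, which may skew the reference. Even bench-temperature Accutase can shift F4/80 staining and subset proportions.

Now calculate 100 × (1 − compound intensity / vehicle intensity) within each marrow preparation, and rank the averages with their intervals shown.

The digestion loss is partial and the evidence on its size is thin. Include a few dishes harvested your old way to see how much it matters for your antibody. Your original ranking may survive, but the existing files cannot establish that.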